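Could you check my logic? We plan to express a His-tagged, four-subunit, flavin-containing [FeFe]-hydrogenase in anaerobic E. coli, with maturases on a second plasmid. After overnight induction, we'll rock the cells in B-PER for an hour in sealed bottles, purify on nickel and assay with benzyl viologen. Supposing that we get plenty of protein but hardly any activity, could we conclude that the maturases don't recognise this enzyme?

You would be inferring what happened inside cells from material that has since been extracted. A protein that never worked and one disabled on the way out can look identical, since affinity capture only needs an accessible tag.

Your hour in B-PER makes that ambiguity real. This treatment can leave a multisubunit hydrogenase recoverable with only a few percent of the activity available after sonication. You might spend months replacing perfectly good maturases. Evidence is limited to one complex, and detergent damage, oxidation and cofactor loss all remain possible explanations.

Before blaming maturation, repeat the preparation by sonication, or better, start that way. Use 10 mL of loading buffer per litre of culture, including 1 mM DTT and 2 mM FMN, since the additives may be part of the benefit. Pulse at about 20% amplitude, below 10 °C, until protein release levels off. You can give up the sealed bottles, as nitrogen-saturated buffers and argon flushing allow active enzyme to be recovered. Compare buffers with and without fresh dithionite too, resin permitting, and measure activity per milligram before and after the column.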